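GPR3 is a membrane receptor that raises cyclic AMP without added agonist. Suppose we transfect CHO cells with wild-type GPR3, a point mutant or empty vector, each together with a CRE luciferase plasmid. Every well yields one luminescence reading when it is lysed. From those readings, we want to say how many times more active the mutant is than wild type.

As an illustration, let signal above background be S = Max/(K + ax), where M is the ceiling, a is activity per molecule, x is accumulated receptor and K is a constant. At equal, small x, the mutant-to-wild-type ratio approaches the ratio of activities. At large x, it approaches one, however indirect the pathway. A threefold difference can thus vanish by 24 hours.

Therefore, keep x small by lysing near 9 hours or serially halving the receptor plasmid. Compare inductions over time-matched empty vector. The hour is provisional, so verify that both signals exceed background and are still growing.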